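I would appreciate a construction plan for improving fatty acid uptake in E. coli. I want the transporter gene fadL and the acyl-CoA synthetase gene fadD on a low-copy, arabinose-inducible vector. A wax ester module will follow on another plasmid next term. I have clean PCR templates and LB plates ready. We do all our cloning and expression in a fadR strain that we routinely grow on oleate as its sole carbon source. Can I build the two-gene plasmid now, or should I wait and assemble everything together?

Build the two-gene plasmid now. Pairing a transporter with a CoA-activating enzyme becomes a concern when the host cannot metabolize the resulting thioester. In that case, leaky expression and traces of acid in rich medium may tie up CoA, and a consuming enzyme belongs on the same plasmid. Your strain grows on oleate, so it already turns over long-chain acyl-CoA through beta-oxidation. You do not need the wax ester genes to provide an outlet.

1. Design primers that give each gene a ribosome binding site and add overlaps of about 25 bases for Gibson assembly. Keep the FadL signal peptide so that the protein reaches the outer membrane.
2. Amplify the genes and backbone with a proofreading polymerase. Remove plasmid template with DpnI, check the sizes on a gel, and purify the fragments.
3. Assemble with about a twofold molar excess of each insert at 50 °C for an hour. Include a backbone-only reaction to measure background.
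4. Transform your usual strain and select on LB with the appropriate antibiotic. Leave out arabinose, since overproducing a membrane protein can burden cells.
5. Screen about eight colonies by PCR across the junctions, and send two or three positives for whole-plasmid sequencing. If most are empty, prepare the backbone again. If there are no colonies, check the overlaps and the competence of your cells.
6. Test a verified clone at several arabinose concentrations, measuring growth and oleate consumption against an empty-vector control. Choose the level that gives the best consumption while preserving healthy growth.
7. Freeze a glycerol stock, and choose a compatible origin and a different resistance marker for next term's plasmid.

Working in this order also lets you characterize uptake before wax production complicates the measurements.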